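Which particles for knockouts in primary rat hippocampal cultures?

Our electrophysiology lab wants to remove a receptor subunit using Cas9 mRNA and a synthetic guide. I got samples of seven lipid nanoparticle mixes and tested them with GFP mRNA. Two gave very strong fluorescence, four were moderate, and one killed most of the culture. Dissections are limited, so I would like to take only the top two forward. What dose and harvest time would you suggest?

Accepted answer: Take the four moderate mixes forward as well. That may matter more than any adjustment of dose, because your best editor could be among them.

Green cells show that one short mRNA arrived and was translated. A knockout requires a far longer mRNA and a little guide RNA to function in the same cell, and mixes can rank differently at that task. One that looks several times better by GFP can deliver only half the editing. Allowing for saturation won't predict this, as saturation only compresses differences. The evidence is limited and comes from human neurons, so it gives no reason to favor dim mixes. Here is how to find out in rat cells.

1. Let the GFP results establish delivery and flag the lethal mix. Get small amounts of the other six. If their compositions are similar, add something different, such as MC3 supplemented with a cationic cholesterol derivative.
2. Package equal masses of Cas9 mRNA and a single chemically modified guide in each. Try 125 ng of total RNA for 20,000 cells in 100 µL, with three or more wells per mix. Include a reduced dose to separate mixes that both reach a plateau.
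3. Harvest for target sequencing roughly two weeks later. Edits can accrue slowly in neurons, and an early harvest may sell them short.
4. Take ratios of the mean indel fractions, matching dose and harvest day, and consider survival too. Verify the front-runner using a new particle batch and a separate dissection before placing a large order. Where mixes differ no more than batches do, go by toxicity and cost.
5. Check again if you alter the payload. For added siRNA, run both a nontargeting siRNA and plain Cas9 mRNA plus guide at the same total RNA, since beating the former doesn't guarantee beating the latter.

You can skip this comparison if these mixes have already been compared with equivalent editing cargo in rat hippocampal neurons.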